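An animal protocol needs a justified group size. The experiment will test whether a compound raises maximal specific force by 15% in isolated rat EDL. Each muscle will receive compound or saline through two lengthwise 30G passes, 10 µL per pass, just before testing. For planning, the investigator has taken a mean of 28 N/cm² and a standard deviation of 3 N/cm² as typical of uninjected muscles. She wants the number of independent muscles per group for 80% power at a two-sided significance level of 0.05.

The group size follows from what happens to a muscle before its force is recorded.

1. Let U be the mean force of an untouched muscle. Puncture leaves a fraction p, fluid leaves a fraction f of the remainder, and the compound multiplies the result by a. The group means are then U for untreated, Up for needle-only, Upf for saline and Upfa for compound.

2. Assign p, which matters most. The needle's share of the cross-section suggests a value near 1, but the working value for two lengthwise passes is about 0.7. One untested explanation is that each track crosses many short, oblique fibers and disables them. For 20 µL of saline, take f as 1.

3. Predict the control mean. It is Upf = 28 × 0.7 × 1 = 19.6 N/cm².

4. Find the difference to be detected. With a = 1.15, it is d = Upf(a − 1), or about 2.9 N/cm². Starting from uninjected force would have given 4.2 N/cm².

5. Apply the approximation n = 16s²/d², where s is the standard deviation. With s = 3, this gives about 17 muscles per group, against 8 or 9 if puncture is ignored. Provided s stays the same, the requirement roughly doubles, because 1/0.7² is about 2.

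6. Check the inputs. The value 0.7 has a slim evidence base, and injection may also change the scatter. Pilot untreated, needle-only and saline muscles with matched handling and a fixed needle path. Measure at 100–200 Hz, since lower frequencies can hide the loss. Needle-only divided by untreated estimates p, and saline divided by needle-only estimates f. If f is well below 1, examine the solution and volume.

7. Recalculate with the pilot's saline mean and standard deviation, using a t-based power calculation for the final number.

In the main experiment, estimate a as compound divided by saline, since p and f cancel in that ratio.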